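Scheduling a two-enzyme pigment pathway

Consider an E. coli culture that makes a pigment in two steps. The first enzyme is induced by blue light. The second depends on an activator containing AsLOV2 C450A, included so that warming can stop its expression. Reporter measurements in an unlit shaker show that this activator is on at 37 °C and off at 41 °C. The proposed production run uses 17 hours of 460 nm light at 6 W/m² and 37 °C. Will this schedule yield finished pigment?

Expect poor yield and possible accumulation of the intermediate, because the light that induces the first enzyme will probably suppress expression of the second. The inputs look independent because C450A removes the cysteine needed for the flavin photoadduct. Yet sustained illumination can produce lit-state behavior without that adduct, probably through flavin photoreduction. Shaking does not guarantee protection.

First, calculate dose as irradiance multiplied by time. Here, 6 W/m² × 61,200 seconds gives about 370 kJ/m². Around 350 kJ/m² delivered overnight is enough to switch such hybrids, and the minimum is unknown.

Second, put the activator's off state into the production forecast. Its thermal response provides a starting estimate, typically a reduction of roughly tenfold or more. Pigment need not fall in proportion, since that depends on which enzyme limits the pathway.

Third, test the activator with its reporter for the full 17 hours in darkness at 37 °C, under the lamps at 37 °C, and in darkness at 41 °C. Include an insert-free activator to reveal nonspecific effects and a strain without activator to establish background. Measure the broth temperature, since lamp heating can imitate a light response.

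Fourth, divide fluorescence by culture density, then divide the dark 37 °C value by each treated value to obtain fold repression. Switching is supported if the illuminated hybrid approaches background while the insert-free control remains high.

Finally, revise the schedule. One option is to accumulate the second enzyme in darkness and illuminate afterward, provided that enzyme is stable. Another is to add G528A/N538E, which can preferentially weaken the light response, and then recheck both responses. Evidence for other activators and short pulses is limited, so test several exposure durations before committing to production.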